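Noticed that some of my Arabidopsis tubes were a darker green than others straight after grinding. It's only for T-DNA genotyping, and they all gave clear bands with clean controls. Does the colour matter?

No, the colour doesn't matter here. Clear bands and clean controls are what count for T-DNA genotyping, so go ahead and score your plants.

Darker green just means more chlorophyll in the tube, usually because the leaf piece was bigger, the grinding was more thorough or the leaf itself was greener. It isn't a reliable guide to DNA yield or quality, and this kind of PCR tolerates a wide range of template amounts.

There's no need to change anything next time. If a very dark extract ever fails with both primer pairs, dilute it tenfold and rerun it before extracting again, since extra tissue also brings extra inhibitors. Punching a leaf disc with the tube lid is an easy way to keep amounts similar.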